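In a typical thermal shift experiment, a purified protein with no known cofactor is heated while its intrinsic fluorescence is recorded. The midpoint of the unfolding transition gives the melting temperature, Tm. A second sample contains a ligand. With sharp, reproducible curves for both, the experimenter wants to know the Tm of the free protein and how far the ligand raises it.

Anything that binds only the folded state favors folding. For two-state unfolding,

Tm − T₀ ≈ (RT₀²/ΔH) ln(1 + [X]/Kd),

where T₀ is the unbound melting temperature in kelvin, R the gas constant, ΔH the unfolding enthalpy, [X] the free binder concentration and Kd its dissociation constant.

X need not be something you added. Surface histidines and carboxylates can collect zinc from reagents and retain it through purification, inflating every replicate alike. Ligand can bring more, since a 0.1 mol% impurity at 10 mM supplies 10 µM metal.

Recovering T₀ therefore requires removing metal from every component. Gently mix half the protein, buffer and ligand separately with washed, buffer-equilibrated Chelex (50 mg/mL, one hour). Remove the resin, match pH and concentration, and melt treated and untreated samples identically in triplicate. Then calculate:

Treatment effect = Tm(untreated) − Tm(treated)

Ligand shift = Tm(treated, with ligand) − Tm(treated, alone)

The effect's typical size is unknown. If yours exceeds scatter, check that 1 mM EDTA reproduces it, retreatment adds nothing, and one equivalent of the suspected metal reverses it. Report the treated baseline, stating the treatment.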